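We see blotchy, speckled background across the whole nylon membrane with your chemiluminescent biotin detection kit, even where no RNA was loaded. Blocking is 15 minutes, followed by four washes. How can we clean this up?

The likeliest cause is aggregated streptavidin conjugate or precipitate in the buffers. I'd make these changes together:

- Spin the conjugate at top speed for 5 minutes, and dilute from the top into blocking buffer before adding it to the membrane.
- Warm the blocking and wash buffers to 37 to 50 °C until completely clear.
- Block for 30 minutes and wash five times for 5 minutes, with the membrane moving freely.
- Use clean trays and forceps, keep the membrane wet throughout detection, and drain excess substrate.

Process an unused piece of membrane alongside. If it stays clean while your blot speckles, look for gel fragments or dirty transfer pads. If both speckle, halve the conjugate concentration, then try fresh conjugate or another membrane lot.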